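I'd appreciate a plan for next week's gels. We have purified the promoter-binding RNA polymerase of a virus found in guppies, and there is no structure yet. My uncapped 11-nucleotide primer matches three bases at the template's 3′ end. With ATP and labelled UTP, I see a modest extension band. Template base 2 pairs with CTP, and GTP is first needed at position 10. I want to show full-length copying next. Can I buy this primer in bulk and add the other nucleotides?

A band like yours can come from a properly seated primer, or from a poorly seated one that has no competitor yet. If your enzyme locks base 2 in the incoming nucleotide site, three matches reach too far. CTP could then eliminate the product, probably by taking that site. Further matches would not cure this.

Hold the bulk order and buy a little of the same primer minus its last base. Run both with ATP and UTP, with those plus CTP, and with all four. If CTP erases the original primer's band while the shorter primer keeps working, choose the shorter one. The precedent is thin, and your enzyme may accept both, so let these lanes decide.

Add a no-primer lane, remembering that CTP can bind without producing unprimed RNA. Use a dinucleotide complementary to bases 1 and 2 to confirm activity.

Without GTP, both primers should give 17 nucleotides, calculated as primer length plus last position copied minus overlap: 11 + 9 − 3, or 10 + 9 − 2.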